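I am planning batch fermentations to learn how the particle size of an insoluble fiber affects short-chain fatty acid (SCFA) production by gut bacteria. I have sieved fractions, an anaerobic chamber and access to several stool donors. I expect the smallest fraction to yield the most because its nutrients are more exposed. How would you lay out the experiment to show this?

Comparing fractions will show whether size matters, but it cannot tell you why. Particles that supply no nutrients can also produce a modest rise in SCFA, larger when they are finer. Assigning the entire difference to exposed nutrients may therefore exaggerate their role. I would run an inert series alongside your fiber.

1. Put 20 mg of each fraction in 2 mL of minimal medium with 0.05% glucose, and include fiber-free tubes. This little sugar sustains the control without overwhelming the fiber.
2. Obtain glass beads in the same sizes, wash them, and weigh out several loads spanning 0 to 500 mg per tube.
3. Supply identical fermentable carbon to the bead tubes and their particle-free controls. This step matters most, since unfed cultures would give a falsely reassuring negative. Use 5% glucose, where the effect can still be seen at 24 hours despite plentiful sugar and acidification. Add a second concentration chosen to approximate your fiber's SCFA yield.
4. Inoculate all conditions at 1% from overnight cultures of the same donors, at least five. Keep them anaerobic at 37°C for 24 hours.
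5. Measure SCFA and fit SCFA ~ bead size + bead mass + (1 | donor). A physical effect should strengthen with load and weaken with diameter.
6. Record pH in inoculated and sterile tubes, and repeat with another material, because alkali from glass could create the same trend.
7. Calculate sphere area as 6 × mass / (density × diameter), and compare fine-minus-coarse differences for beads and fiber at similar areas. Never subtract a 500 mg bead effect straight from a 20 mg fiber effect. Even matched comparisons are approximate, as shape, surface chemistry and carbon supply differ.

The evidence is limited and laboratories report mixed outcomes, so rely on the effect you measure yourself. The mechanism remains unknown, and the matching and leaching checks have not been validated.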